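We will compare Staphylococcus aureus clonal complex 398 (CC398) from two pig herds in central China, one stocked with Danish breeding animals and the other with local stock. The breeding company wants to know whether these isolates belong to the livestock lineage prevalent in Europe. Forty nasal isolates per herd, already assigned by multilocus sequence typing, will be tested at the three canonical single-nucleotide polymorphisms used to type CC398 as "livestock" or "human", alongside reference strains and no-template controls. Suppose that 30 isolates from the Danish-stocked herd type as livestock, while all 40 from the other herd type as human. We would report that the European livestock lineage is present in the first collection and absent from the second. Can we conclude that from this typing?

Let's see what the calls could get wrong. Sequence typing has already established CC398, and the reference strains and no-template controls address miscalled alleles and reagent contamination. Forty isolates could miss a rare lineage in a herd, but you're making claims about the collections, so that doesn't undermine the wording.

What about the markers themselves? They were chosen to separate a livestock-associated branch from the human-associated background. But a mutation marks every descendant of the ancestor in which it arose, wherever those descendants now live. So I need to know whether the company is asking about that whole line of descent or something narrower. It wants to know whether the isolates belong to the livestock lineage prevalent in Europe, and that is the branch these three polymorphisms were chosen to recognise. A descendant living in a Chinese pig is still a member. The markers can't say whether it arrived with the Danish animals or was picked up afterwards, but your report names no route of introduction. The 30 livestock calls therefore support the statement you intend to make.

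The other result follows from the same inheritance. Members of that lineage carry the livestock alleles, so 40 clear human-type calls place those isolates outside it. They could belong to some other branch that is thoroughly at home in pigs, since the label alone doesn't establish which host they came from. That would leave your conclusion untouched, because you aren't claiming a human origin for them.

Yes, you can conclude it from this typing. Report that the European livestock lineage is present in the Danish-stocked collection, in 30 of 40 isolates, and absent from the 40 isolates in the local-stock collection.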